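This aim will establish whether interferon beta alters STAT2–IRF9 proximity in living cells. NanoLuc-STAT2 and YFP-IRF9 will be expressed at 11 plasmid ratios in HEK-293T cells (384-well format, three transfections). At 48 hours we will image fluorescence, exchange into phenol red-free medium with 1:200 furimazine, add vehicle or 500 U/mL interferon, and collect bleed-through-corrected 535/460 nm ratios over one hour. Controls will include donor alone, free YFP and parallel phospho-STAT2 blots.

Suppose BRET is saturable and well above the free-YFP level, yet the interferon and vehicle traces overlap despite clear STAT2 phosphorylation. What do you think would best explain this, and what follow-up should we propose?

I start from the fact that IRF9 binds STAT2's coiled-coil domain tightly without phosphorylation. With roughly nanomolar affinity and overexpressed concentrations plausibly a hundred nanomolar or more, I'd expect the limiting partner to be mostly bound before interferon arrives.

Could timing hide a response? Phosphorylation develops over roughly 5–30 minutes, comfortably within the hour. Furimazine light output will decline, but both channels fall together, so the ratio should hold while counts remain above background.

Could the tagged proteins outnumber the signalling machinery? If only a tenth of the donor joined endogenous STAT1, a 20% BRET change in that pool would shift the total by about 2%. I could therefore miss a subtle rearrangement, although that wouldn't explain away the strong basal association. I'd check that the larger NanoLuc-STAT2 band is itself phosphorylated.

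My best explanation is a preformed STAT2–IRF9 complex whose tag spacing changes little when it is phosphorylated and recruited into ISGF3. I'd propose disrupting the STAT2 coiled-coil or IRF9 association interface, which should collapse BRET with or without interferon. I'd then test, at near-endogenous expression, for interferon-induced STAT1 recruitment, nuclear accumulation and ISRE reporter activity, to show that the tagged complex responds while its proximity stays constant.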